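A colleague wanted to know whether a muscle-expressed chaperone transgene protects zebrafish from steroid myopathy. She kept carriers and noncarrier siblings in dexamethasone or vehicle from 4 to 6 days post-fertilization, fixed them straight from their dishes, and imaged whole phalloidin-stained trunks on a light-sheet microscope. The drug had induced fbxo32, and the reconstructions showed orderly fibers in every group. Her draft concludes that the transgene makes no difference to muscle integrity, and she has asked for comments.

The conclusion is premature, because the noncarriers had no damage for the transgene to prevent. Larvae mostly lie still, so weakened fibers probably never bear enough strain to pull loose. Even a complete three-dimensional image can look normal.

Repeat the treatment, and just before fixation let the larvae swim awake for 1 hour in medium measured at 39 °C. Heat stimulates swimming and can expose the weakness. Challenge both genotypes, with and without drug, and keep matching groups at 28.5 °C. Record deaths, and only then add tricaine, since anesthetized larvae do not swim. Fix promptly, stain, and count blind the fibers that have recoiled from somite boundaries.

These settings have limited support, so pilot them until treated noncarriers show mild damage and vehicle controls stay nearly intact. Shorten the exposure if larvae die. Check also that carriers swim as much as their siblings, because inactivity could pass for protection. Fewer detachments in treated carriers would then support reduced susceptibility under heat challenge. That qualification matters for a chaperone, since heat also stresses proteins directly.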